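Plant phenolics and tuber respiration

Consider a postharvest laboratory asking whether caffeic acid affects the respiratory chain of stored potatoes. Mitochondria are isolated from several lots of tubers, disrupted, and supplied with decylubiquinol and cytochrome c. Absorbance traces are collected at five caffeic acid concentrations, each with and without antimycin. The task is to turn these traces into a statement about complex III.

Most workers would first subtract each antimycin rate from its partner and graph the remainder. This treats the background as identical in both cuvettes. A redox-active phenolic, however, can compete with the enzyme for substrates, and its side reaction may run faster once the enzyme is blocked. The remainder can then shrink although overall cytochrome c reduction has not slowed.

The remedy is to display three curves in the same absolute units: the initial total rate T, the insensitive rate B, and S = T − B. Express each as a change from the same lot's vehicle, with confidence intervals across lots. The identity ΔS = ΔT − ΔB then locates the loss.

A lower T over constant B favors inhibition. A higher B under constant T suggests nonspecific electron transfer and does not demonstrate inhibition. When the curves approach from both sides, both may contribute. An imprecise ΔT cannot establish constancy.

Any rise in B calls for mitochondria-free tests with each substrate separately and together, although these miss bypasses requiring mitochondrial material. Conclusions about catalysis need an independent measurement, such as oxygen uptake.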